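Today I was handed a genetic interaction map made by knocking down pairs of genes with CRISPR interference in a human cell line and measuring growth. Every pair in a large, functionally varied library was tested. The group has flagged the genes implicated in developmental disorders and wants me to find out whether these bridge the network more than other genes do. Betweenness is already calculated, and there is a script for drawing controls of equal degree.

I first need to ask what these genes do. Many probably regulate chromatin or transcription, and such processes could bridge modules with or without a disease link. Testing every pair does not remove that possibility, and genes of equal degree can have quite different jobs.

So I need non-disease sets with the flagged genes' functional profile. I will use several dozen broad process terms, dropping electronic and interaction-derived evidence, and keep only annotated library genes. I cannot sample each term separately, because a chromatin gene may also count towards repair and the cell cycle. I will start with a random set of equal size and accept random one-for-one swaps only when Σₜ(flagged count − control count)² decreases. Each of 1,000 independent runs will end at zero or 100,000 proposals.

Then I will check for plateaus, close matches and excessive overlap, and compare betweenness quartiles with both matched and unmatched sets. I do not know how large the shift will be for genetic interactions, so I will show both. If the gap closes, function is a sufficient explanation.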